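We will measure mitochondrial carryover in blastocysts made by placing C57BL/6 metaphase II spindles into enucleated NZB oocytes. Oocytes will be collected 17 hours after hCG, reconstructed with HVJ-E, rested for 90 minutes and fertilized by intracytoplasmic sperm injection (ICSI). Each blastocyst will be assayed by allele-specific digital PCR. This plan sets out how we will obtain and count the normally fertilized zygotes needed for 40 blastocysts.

The 90-minute rest comes before sperm arrives. With that order, some reconstructed oocytes resume meiosis unfertilized, and normal fertilization falls by roughly 20 percentage points. We will instead inject intact recipients and exchange spindles immediately, which keeps fertilization near ICSI-only levels.

As laboratories' results differ, our opening sessions will divide age-matched oocytes among both orders and ICSI alone. We will report survival separately from the fraction of survivors showing two pronuclei and a second polar body. If injecting first consistently leads, we will make all the study's blastocysts that way.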